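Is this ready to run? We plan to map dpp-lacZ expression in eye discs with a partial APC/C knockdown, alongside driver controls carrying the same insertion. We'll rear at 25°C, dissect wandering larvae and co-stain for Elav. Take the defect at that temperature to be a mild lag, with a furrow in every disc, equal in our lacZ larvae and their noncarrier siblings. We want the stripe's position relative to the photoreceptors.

You will be observing weakened tissue through something it carries while alive, and probes can disturb their hosts unobtrusively. Lifeact, for example, slows the fungal actin cables it labels without affecting colony growth. The corresponding danger is that dpp-lacZ, though tolerated by controls, can deepen a partial knockdown until poor progression looks like failed initiation.

That requires the knockdown to be worse with the reporter than without it. Yours is equally affected in carriers and noncarriers, and a mild lag leaves plenty of room for worsening to show. Those are the conditions under which the reporter is reasonable to use. Go ahead at 25°C with that insertion, and measure the stripe against the Elav front as planned.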